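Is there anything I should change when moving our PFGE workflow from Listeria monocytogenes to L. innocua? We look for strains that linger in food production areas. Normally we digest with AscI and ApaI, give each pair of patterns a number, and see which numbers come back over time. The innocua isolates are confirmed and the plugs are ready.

Yes, stop requiring a pair. Whole innocua clones can be unreadable with ApaI but fine with AscI, and they may be your main residents. Your numbering would never count them.

Group everything by AscI first. Where ApaI fails, try one fresh plug with a control you know ApaI cuts. If the control works, AscI cuts that plug and ApaI still fails, number the isolate as its AscI pattern plus "ApaI non-typeable". Make sure your software retains it. Track recurrence as usual, but sequence a few representatives, because failing alike does not prove they are identical.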